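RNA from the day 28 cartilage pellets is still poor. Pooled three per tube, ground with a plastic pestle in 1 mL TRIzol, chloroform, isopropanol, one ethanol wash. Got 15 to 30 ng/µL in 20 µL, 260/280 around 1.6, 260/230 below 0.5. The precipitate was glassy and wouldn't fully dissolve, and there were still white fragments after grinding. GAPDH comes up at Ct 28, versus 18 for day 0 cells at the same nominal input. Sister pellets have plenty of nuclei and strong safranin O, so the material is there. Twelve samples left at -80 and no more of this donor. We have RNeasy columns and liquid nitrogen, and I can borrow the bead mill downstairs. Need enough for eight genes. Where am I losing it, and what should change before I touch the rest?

You are probably losing RNA in the unground fragments, then co-precipitating proteoglycan, which makes the glassy material, traps RNA and inhibits RT-PCR. With those ratios, the concentrations are unreliable too.

First, repeat the RT on existing RNA diluted tenfold. If GAPDH shifts much less than 3.3 cycles, inhibition is contributing. Then try this on spare pellets or one sample:

1. Pulverise in the bead mill using steel beads and cryogenic-rated tubes chilled in liquid nitrogen. Add 1 mL TRIzol before thawing and mill until no fragments remain.

2. Stand for five minutes, spin at 12,000 g for ten minutes at 4 °C, and keep the supernatant.

3. Separate with 200 µL chloroform, then re-extract the aqueous phase with chloroform.

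4. Skip isopropanol. Add one volume of 70% ethanol and load onto RNeasy, with on-column DNase and an extra RPE wash.

5. Spin dry and elute in 30 µL, passing the eluate through twice.

About 100 to 200 ng, ideally measured fluorometrically, covers eight genes in duplicate. Proceed when GAPDH is within two or three cycles of day 0 and dilutes properly. Column-clean the day 0 RNA too.

If the column clogs or yield stays low, first precipitate the aqueous phase with 250 µL isopropanol plus 250 µL of 0.8 M sodium citrate/1.2 M NaCl, which keeps proteoglycan dissolved.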